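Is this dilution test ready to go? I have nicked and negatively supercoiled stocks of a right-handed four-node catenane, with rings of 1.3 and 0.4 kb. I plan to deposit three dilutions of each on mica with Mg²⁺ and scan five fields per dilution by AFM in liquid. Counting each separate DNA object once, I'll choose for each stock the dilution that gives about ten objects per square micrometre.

Best answer: Whenever strained and relaxed molecules are compared on a surface, ask whether landing reshapes them, since appearances may stop reflecting their state in solution. With these catenanes, most plectonemic crossings vanish, and the nicked form tends to look more clustered than the supercoiled one. The likely reason is that linking promotes a positive loop which negative supercoiling resists.

This may well happen on your mica, but it can only mislead you if you infer something from shape. You are counting objects. An open catenane counts as one, and so does a clustered catenane, and both are easy to see.

Run it as written. Divide each count by the scanned area, average the five fields, and take the dilution closest to your target for each stock.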